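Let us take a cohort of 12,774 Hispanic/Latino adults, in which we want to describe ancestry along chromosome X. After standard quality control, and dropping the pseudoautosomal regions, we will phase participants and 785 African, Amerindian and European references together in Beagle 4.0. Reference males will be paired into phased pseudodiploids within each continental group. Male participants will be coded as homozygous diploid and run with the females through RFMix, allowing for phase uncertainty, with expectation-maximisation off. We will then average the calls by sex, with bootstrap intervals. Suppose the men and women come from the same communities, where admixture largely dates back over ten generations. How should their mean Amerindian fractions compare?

We should expect nearly equal mean Amerindian fractions in men and women. A man receives his X from his mother, whereas a woman receives one from each parent. Any initial difference between the sexes therefore halves and reverses sign each generation, leaving roughly a thousandth of it after ten. Sex-biased admixture can raise Amerindian ancestry on X relative to the autosomes, but by now it does so in both sexes alike.

Could doubling the male X distort our comparison? RFMix classifies haplotypes, and each copy is the man's real haplotype. Swapping phase between identical copies changes nothing, and with expectation-maximisation off, the duplicates never feed back into training. We simply obtain the same fraction twice. Women's calls may be slightly noisier because their phase is inferred, but that should barely move a chromosome-wide mean.

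Bootstrapping individuals, we should see a somewhat wider interval for men at equal sample size, since each contributes one chromosome, and a difference between the sexes close to zero.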